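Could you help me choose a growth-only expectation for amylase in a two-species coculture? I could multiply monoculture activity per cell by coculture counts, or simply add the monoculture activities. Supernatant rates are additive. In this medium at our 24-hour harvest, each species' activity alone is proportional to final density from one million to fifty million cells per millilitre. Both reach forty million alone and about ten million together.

Reusing a per-cell value at a new density calls for some thought, since it fails when total output has stopped following numbers. With amylase on a plateau, a strain can lose many cells and little activity, and scaling then makes ordinary competition look like stimulated secretion.

That requires the curve to bend somewhere up to the densities being compared. Your solo and mixed counts both lie within the proportional range, so a quarter of the cells should give a quarter of the enzyme. The plain sum would be about four times too high. Multiply each species' per-cell rate by its coculture count, and add the two products.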